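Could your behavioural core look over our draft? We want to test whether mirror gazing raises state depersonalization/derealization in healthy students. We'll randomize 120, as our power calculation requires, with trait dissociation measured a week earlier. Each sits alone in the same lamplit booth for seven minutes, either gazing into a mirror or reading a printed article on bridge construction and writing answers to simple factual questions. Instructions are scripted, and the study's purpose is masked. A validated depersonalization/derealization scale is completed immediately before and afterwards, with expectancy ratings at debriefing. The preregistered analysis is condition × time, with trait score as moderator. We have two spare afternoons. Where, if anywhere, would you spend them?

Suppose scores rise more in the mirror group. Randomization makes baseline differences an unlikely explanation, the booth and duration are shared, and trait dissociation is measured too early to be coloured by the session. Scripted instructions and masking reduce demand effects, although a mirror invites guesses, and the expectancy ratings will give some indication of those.

The interaction could also arise because reading lowers scores, but the measurements before and after will show which group moved. A rise in the mirror group beyond any change in the readers would support the claim you want to make, that this procedure increases the state. It would not identify which ingredient of mirror gazing is responsible, and you have not asked it to.

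Now suppose the groups do not differ. Could the control have raised scores too and masked an effect? Sitting alone in lamplight with nothing to do but watch something might plausibly leave a student feeling detached. Your controls are kept busy extracting facts about bridges and writing answers, so there is little opportunity for that passive drifting, and their own change scores would reveal it anyway. The scale follows immediately, leaving a brief effect little time to fade, and the sample meets the power calculation.

Neither outcome exposes a gap that the spare time needs to fill. Run through each condition once with a colleague to check the script and timing, then start recruiting under the existing preregistration.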